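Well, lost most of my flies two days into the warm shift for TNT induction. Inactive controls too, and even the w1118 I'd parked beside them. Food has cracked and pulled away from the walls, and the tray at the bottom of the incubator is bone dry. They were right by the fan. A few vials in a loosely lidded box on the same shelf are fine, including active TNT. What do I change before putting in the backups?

Fix the humidity and get the vials out of the fan's airflow. This looks like desiccation: the food cracked, w1118 died too, and active TNT flies survived in a box on the same shelf. That box is the setup to copy.

1. Refill the tray with distilled water and add a second wide dish as a reserve. Aim for 60 to 70% relative humidity, and mark the waterline so you can see how fast it drops.

2. Put all vials in loosely lidded boxes away from the fan, each with a cup of water or damp paper towel. Keep the plugs dry, and mix genotypes within boxes so they share the same conditions.

3. Run it overnight with spare food vials and a temperature and humidity logger inside a box. Check that it holds your intended temperature. Put a min/max thermometer where the flies died too, since air near the fan can be hotter than the display says.

4. Use fresh, generously filled vials with about 15 to 20 flies each. Let the flies recover from CO2 before warming them, ideally overnight at their rearing temperature.

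5. Flip every two days, or sooner if the food starts shrinking, and check the water daily. Top it up before weekends. If condensation builds up, open the lid further so flies don't stick to wet walls.

If the food stays moist and the temperature holds overnight, put the backups in. If they're your last flies, shift half first and add the rest after 48 hours, keeping the parents laying at 18°C. Should boxed w1118 still die on moist food, suspect temperature spikes and move to another incubator.

The flies that were already boxed can carry on, provided they have matching boxed controls. Leave survivors from the dried vials out of the experiment, since dehydration and starvation could affect your readout.

If that readout is olfactory axon shape or glomerular volume, consider aging the backups to about eight days at 17°C, then inducing at 27.5°C for four days and confirming the block. TNT can damage those axons, especially in young flies or at 30°C.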